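Chromatographers expect low-salt buffer to preserve a complex. However, proteins joined by opposite charges can still part during gel filtration, as the remaining salt screens their attraction and the column draws them apart. They appear not to bind.

Similarly, RNA–DNA hybrids at newly activated yeast genes can go undetected in purified DNA, probably because they do not survive preparation, although a control gene's hybrids do. Both methods report only the associations that outlast the procedure.

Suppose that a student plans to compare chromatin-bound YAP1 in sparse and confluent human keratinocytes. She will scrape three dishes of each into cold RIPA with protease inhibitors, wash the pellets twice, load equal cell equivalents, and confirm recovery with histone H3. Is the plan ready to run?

RIPA corresponds to the column, indirectly bound YAP1 to the fragile hybrid, and H3 to the control gene. Binding may be understated and the density difference erased, despite perfect histone recovery. Losses vary between laboratories for unknown reasons and must be checked locally.

Ordinary fractionation, verified by imaging, suits nuclear-versus-cytoplasmic comparisons, but this harshly washed pellet calls for crosslinking. She should treat rinsed cells with fresh 1 mM DSP for 30 minutes and quench with Tris. YAP1 then stays with chromatin while 6 M guanidine removes most background protein. After five PBS rinses, DTT at 70°C for 10 minutes cleaves the links. She should confirm actin depletion, include dishes without DSP, and compare the trend with immunofluorescence.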